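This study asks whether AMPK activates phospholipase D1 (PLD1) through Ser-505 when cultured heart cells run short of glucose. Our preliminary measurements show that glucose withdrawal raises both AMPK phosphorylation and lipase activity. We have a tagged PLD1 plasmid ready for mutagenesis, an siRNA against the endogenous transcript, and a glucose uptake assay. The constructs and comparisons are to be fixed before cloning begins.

The test mutant will be S505Q. The customary S505A reportedly lacks basal lipase activity, so its failure to respond would say nothing about phosphorylation. Glutamine also removes the site but appears to preserve resting function. Because the evidence is limited, we will verify this in our cells.

We will first measure activity in normal glucose for mutant (M), wild type (W), and empty vector (V), with construct expression matched. The fraction retained is (M − V)/(W − V). The subtraction keeps endogenous lipase from disguising a dead mutant. If background dominates, we will silence endogenous PLD1 and use resistant constructs. We will proceed only if the fraction is near one within replicate variation, deciding before we view any withdrawal data.

We will then report absolute activities and fold changes with and without glucose. Normal resting activity with a lost rise will support the hypothesis, provided AMPK is still activated and the mutant's phosphorylation falls. Catalytically inactive PLD1 will show what complete loss does to glucose uptake, and S505E will serve as a possible mimic of phosphorylation.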